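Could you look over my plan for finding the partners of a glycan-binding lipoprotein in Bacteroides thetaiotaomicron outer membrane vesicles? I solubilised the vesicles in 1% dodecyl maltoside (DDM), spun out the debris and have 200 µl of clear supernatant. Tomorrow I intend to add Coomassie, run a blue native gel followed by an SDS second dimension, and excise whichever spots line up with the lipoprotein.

Your supernatant still contains the vesicles' dissolved lipid, which spinning leaves behind. It may smear the lane and hide partners, so wash the extract before adding Coomassie. Save a little, then dilute the rest tenfold in cold native sample buffer containing 0.5% DDM. Concentrate it to its starting volume on a 100 kDa regenerated cellulose ultrafilter, trying short spins at 3,000 × g. This retains complexes without greatly concentrating detergent. The evidence is only qualitative, so run equal amounts of washed and untreated protein and look for tighter, vertically aligned spots.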